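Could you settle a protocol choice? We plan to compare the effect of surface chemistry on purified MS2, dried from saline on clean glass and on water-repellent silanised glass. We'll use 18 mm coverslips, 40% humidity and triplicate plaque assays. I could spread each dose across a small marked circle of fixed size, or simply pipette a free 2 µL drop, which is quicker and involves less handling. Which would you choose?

Consider what sets the size of the deposit in each case. With one method you do, and with the other the material under test does. Once a test material controls how concentrated a dose becomes, its other properties are tangled up with the effects of concentration, however accurately you pipette.

A free drop will flatten on your clean glass and bead on the silane, leaving the same phage in a much smaller spot. Crowded deposits of virus stay infectious longer on glass, so the silane could seem chemically protective even if it did nothing. Smaller drops wouldn't close the gap.

Use the circles, because survival follows infectious units per area actually wetted. Keep dose and volume equal, start several logs above detection, and run a tenfold dilution on both surfaces too. Watch that the liquid doesn't pull back from the line on the silane or cross it on the glass. If it does, use free drops with adjusted concentrations. For 10⁴ units/mm², a 2.5 mm² footprint needs 2.5 × 10⁴ units and a 12 mm² footprint needs 1.2 × 10⁵. In that case, report both the doses and the drying times.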